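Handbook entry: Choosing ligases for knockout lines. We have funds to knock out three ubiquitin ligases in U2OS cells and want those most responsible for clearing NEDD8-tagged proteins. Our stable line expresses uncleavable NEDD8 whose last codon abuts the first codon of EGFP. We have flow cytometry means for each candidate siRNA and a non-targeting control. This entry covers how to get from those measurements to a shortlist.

Rebuild the reporter before ranking anything. GFP with NEDD8 joined straight onto its N-terminus gives very little light in mammalian cells, possibly because it folds or matures poorly. An effective knockdown could therefore look inactive, and the existing signal may largely reflect traces of cleaved GFP.

1. Add an eight-residue spacer between the domains. This is the essential change, because it can recover fluorescence without sacrificing rapid turnover. A lysine in the spacer is acceptable. Evidence across spacers and hosts is thin, so make two versions if you can.
2. Confirm that precursor glycines 76 through 78 are alanines, which prevents most processing. Blot for GFP with and without inhibitors, looking for fusion near 36 kDa and free GFP near 28 kDa. Remember that intact protein can still be dark.
3. Treat the U2OS cells with the ubiquitin E1 inhibitor MLN7243 at 10 µM for two to three hours. You need substantial accumulation to tell low abundance from low brightness, and proteasome or autophagy inhibition alone gives only about two- to threefold.
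4. Split each sample between the cytometer and a blot in its linear range. Calculate brightness as (treated minus untreated mean fluorescence) / (treated minus untreated band intensity). Include a destabilized GFP known to fluoresce on the same membrane as your benchmark. If the reporter falls severalfold short, change the spacer or score the knockdowns by blot.
5. Run a cycloheximide chase with blotting, since a stable reporter cannot reveal stabilization. Look for a half-life on the order of half an hour.
6. Repeat the knockdowns with the validated reporter and rank those values. Blot before discarding a candidate as negative, particularly one linked to autophagy, because the spaced reporter's fluorescence response is established only for E1 inhibition.

Order guides for the three ligases whose depletion most clearly raises intact fusion protein.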